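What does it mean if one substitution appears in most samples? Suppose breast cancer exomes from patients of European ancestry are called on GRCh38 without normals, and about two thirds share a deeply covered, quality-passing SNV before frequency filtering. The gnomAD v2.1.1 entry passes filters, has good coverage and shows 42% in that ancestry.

Tumor reads contain the patient's inherited alleles alongside acquired changes, so common polymorphisms recur across a cohort. They can mislead when an older annotation on GRCh38 omits them and the blank is taken for rarity. Here the allele is reliably listed at 42% in the right population. That predicts a carrier fraction of 1 − 0.58², or about two thirds, which accounts for the recurrence. The older release is sufficient for this call. Read the SNV as a common polymorphism and let the usual 5% filter remove it.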